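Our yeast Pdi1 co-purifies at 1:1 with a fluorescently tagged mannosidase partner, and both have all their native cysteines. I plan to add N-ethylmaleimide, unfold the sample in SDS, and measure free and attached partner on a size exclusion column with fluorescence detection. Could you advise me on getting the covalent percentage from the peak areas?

Calculate attached area ÷ total partner area, but treat it as a minimum. Pdi1's resolving cysteine may be shielded from N-ethylmaleimide and break most links during unfolding, however long or heavily you block. Change that cysteine to alanine in each active site separately, and run those complexes beside wild type, requiring matching adduct elution. If wild-type linkage falls well short of your 1:1 stoichiometry while a mutant approaches it, suspect breakage during preparation. Report the stoichiometry and both percentages, since the mutant can also stabilize a fleeting bond.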